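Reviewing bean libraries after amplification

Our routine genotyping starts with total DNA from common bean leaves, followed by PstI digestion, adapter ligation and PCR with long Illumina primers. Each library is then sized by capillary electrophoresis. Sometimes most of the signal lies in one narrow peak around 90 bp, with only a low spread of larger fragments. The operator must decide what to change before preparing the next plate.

The telling detail is total leaf DNA, which carries multicopy mitochondrial genomes. Although the peak looks like dimer, it is probably a mitochondrial amplicon, which needs no adapters and can therefore be very short.

1. Process nuclear, chloroplast, mitochondrial, lambda and total DNA alongside water, because size cannot establish origin. A peak confined to mitochondrial and total DNA implicates mitochondria. One in water or lambda implicates reagents.
2. Resuspend frozen, ground young leaf in 100 mM Tris-HCl (pH 8), 50 mM NaCl, 0.5% Triton X-100 and 1% beta-mercaptoethanol. Centrifuge for 10 minutes at 200 g and extract the nuclear pellet. Released organelle DNA leaves with the supernatant.
3. Using primers that anneal at 72°C, heat to 95°C for 2 minutes, cycle about 24 times between 95°C and 72°C for 20 seconds each, and finish with 5 minutes at 72°C. Hot annealing destabilizes partial matches.
4. Confirm that the peak shrinks while the spread remains, since mispriming is only inferred.
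5. Gel-select 200 to 500 bp last, because selection hides the artifact without preventing competition during PCR.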